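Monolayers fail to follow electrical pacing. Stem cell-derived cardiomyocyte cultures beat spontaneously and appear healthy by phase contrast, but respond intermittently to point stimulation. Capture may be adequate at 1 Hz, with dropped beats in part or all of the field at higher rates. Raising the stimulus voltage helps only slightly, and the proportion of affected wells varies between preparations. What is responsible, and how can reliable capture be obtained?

The likeliest cause is electrical immaturity. Depolarised cells with long action potentials recover slowly, so faster stimuli arrive while they are refractory, and extra voltage helps little. Patchy coupling from low density, non-myocytes or late replating comes next, followed by cooling or poor electrode placement.

The pattern of failure separates them. Regular 2:1 capture across the field suggests refractoriness, while capture near the electrode with block at fixed sites suggests an uneven sheet. Failure that disappears on repositioning the electrode suggests stimulus delivery.

Record at a measured 35 to 37°C in Tyrode's solution with 1.8 mM calcium. Place a clean bipolar platinum electrode just above the cells and use 5 to 10 ms biphasic pulses at 1.5 to 2 times threshold. Start about 20% above the spontaneous rate and increase in 0.2 Hz steps every 30 seconds, allowing action potentials to shorten.

For lasting improvement, purify to above 85% cTnT positive, seed about 200,000 cells/cm² and allow at least ten days for coupling. Unpurified iPSC-derived cultures may reconnect poorly when dissociated after about day 20, so check whether the affected preparations were replated later. If so, replate on days 12 to 18 and age them in the final dish. Two weeks with 100 nM T3 and 1 µM dexamethasone, or a week of progressively faster pacing, can extend the range.

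Failure above 2 to 3 Hz is common in young cultures. If it persists, record each well's maximum capture rate and compare groups at a rate all follow.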